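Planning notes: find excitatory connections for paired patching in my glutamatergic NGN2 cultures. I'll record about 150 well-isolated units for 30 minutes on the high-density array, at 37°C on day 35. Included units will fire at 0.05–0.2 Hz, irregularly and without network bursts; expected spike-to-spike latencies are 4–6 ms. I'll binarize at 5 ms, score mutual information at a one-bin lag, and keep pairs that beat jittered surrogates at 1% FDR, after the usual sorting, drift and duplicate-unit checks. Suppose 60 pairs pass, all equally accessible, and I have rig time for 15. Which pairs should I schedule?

The easy choice is to sort by score, so I need to know whether a high score could mean something other than excitation. Mutual information has no sign, and a unit that silences its partner can score too. But thirty minutes gives me 360,000 bins and only 90 to 360 spikes per unit, so chance predicts about 0.02 to 0.36 lagged coincidences per pair. Seeing none is already the commonest outcome. Even perfect suppression couldn't beat the surrogates, quite apart from these cultures being glutamatergic. Every passing pair must have excess coincidences, and a sign filter would remove nothing.

Could the ranking just reflect firing rate? Busier units can carry more information, but my rates span only fourfold, and with chance overlap so small, the score mainly reflects how many spikes were followed and how reliably. That is the evidence I want before spending rig time. Bin edges don't worry me much either. A 5 ms delay always lands in the next bin, and a 4 or 6 ms delay does so about four times in five. That might swap neighbours on the list, but it won't bury a strong pair.

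Shared input or an intermediate neuron could also produce lagged firing. Without network bursts, though, the main source of shared drive is absent, and jittering accounts for slow fluctuations. A hidden cell driving both partners at slightly different delays remains possible, but it needs two effective connections where the direct explanation needs one, as does a relay. Rescoring the same spikes wouldn't expose an unrecorded cell, and patching is itself the test. One axon detected twice would score very well, but my duplicate checks already address that.

I'll schedule the 15 passing pairs with the highest mutual information, treating the leading unit as presynaptic. Some may prove unconnected, since the 1% FDR applies to association, but I'm fairly confident that further analysis wouldn't buy me a better list.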